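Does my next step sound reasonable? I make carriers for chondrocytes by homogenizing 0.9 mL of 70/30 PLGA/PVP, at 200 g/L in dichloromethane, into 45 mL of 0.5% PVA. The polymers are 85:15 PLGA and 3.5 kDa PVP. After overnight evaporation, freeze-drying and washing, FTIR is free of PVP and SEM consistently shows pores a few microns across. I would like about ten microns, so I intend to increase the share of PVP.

Pore size reflects both the PVP content and the amount of oil relative to water, so it is worth a glance at your volumes. Trouble comes when the oil is kept below dichloromethane saturation, at around 1% of the bath, or pushed to 3% and beyond. Either can leave very fine pores, and the volumes then need correcting first. Your 0.9 mL in 45 mL is 2%, already in the favorable range, and your micron-scale pores agree with that.

Go ahead and increase the PVP. Keep both volumes and the total polymer concentration as they are, and try 60/40, 50/50 and 40/60 PLGA/PVP. Each batch contains 180 mg of polymer, so the last calls for 72 mg of PLGA and 108 mg of PVP. You can expect pores of roughly ten microns or more toward that end.

Process them as usual, make sure by FTIR that the extra PVP washes out, and measure several particles per blend. Then count attached chondrocytes per particle to choose your carrier.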